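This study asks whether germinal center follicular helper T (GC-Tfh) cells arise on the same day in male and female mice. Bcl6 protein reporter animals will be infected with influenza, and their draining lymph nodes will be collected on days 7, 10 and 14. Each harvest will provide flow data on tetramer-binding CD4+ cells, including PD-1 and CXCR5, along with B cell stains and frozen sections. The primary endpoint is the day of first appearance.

Conventional scoring accepts all Bcl6-positive PD-1^hi CXCR5^hi cells, but such cells precede GCs while carrying only intermediate Bcl6. We will therefore measure reporter mean fluorescence in fixed gates, subtract the naive value, and divide the high gate's signal by that of intermediate PD-1+ CXCR5+ cells. We expect roughly 1 on day 7 and much more on day 14. Onset requires a ratio clearly above 1, together with GC B cells and GL7+ IgD-negative areas. Because published findings are mixed, the analyst should first verify this rise in each sex.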